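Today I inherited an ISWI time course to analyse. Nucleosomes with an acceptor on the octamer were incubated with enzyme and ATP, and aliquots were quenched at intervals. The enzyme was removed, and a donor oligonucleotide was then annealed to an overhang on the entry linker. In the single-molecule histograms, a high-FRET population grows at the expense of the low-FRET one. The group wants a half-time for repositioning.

An entry-linker dye makes me stop and think about where it was while the motor ran. If a dye has to pass into the core, it can hinder sliding, so that rises and resets may be failed attempts. Bound enzyme can also lift FRET without any ATP. The obstruction has thin support and labs disagree about it, so a substrate labelled beforehand needs its own gel comparison with unlabelled material.

Here the donor went on after quenching and enzyme removal. The motor pulled on dye-free DNA, and it was gone by the time anyone measured FRET. Neither effect can have produced the new peak, so I will treat it as repositioned nucleosomes.

I will select molecules with both dyes active and the same octamer labelling class, then fit two populations to each histogram. The repositioned fraction is the high-FRET area divided by the total area. After plotting that against incubation time, I will report when it gets halfway from its starting value to its plateau.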